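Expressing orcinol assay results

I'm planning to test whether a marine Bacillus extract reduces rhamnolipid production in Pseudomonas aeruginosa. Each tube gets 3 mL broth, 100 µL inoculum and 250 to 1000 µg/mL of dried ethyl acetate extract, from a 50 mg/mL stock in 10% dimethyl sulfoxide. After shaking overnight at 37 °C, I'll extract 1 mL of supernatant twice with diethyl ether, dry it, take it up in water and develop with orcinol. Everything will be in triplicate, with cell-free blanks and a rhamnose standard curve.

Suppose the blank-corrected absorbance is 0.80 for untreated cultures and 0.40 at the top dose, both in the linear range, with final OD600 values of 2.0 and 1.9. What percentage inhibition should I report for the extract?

A cell entering the top-dose tube meets both extract and solvent. Reaching 1000 µg/mL takes a fiftyfold dilution of the stock, about 60 µL per tube, so dimethyl sulfoxide ends up at only 0.2%. It crosses the membranes quickly and remains all night. This solvent can disturb quorum-regulated products in Pseudomonas, but substantial effects generally need percent-level concentrations. It would have to cut output by tens of percent to change the interpretation, which is unlikely here. Matching the solvent in the untreated tubes is easy, but little correction should be expected.

For the first few hours, the cell mainly divides. As neighbours accumulate and nutrients dwindle, quorum signals switch on rhamnolipid synthesis. An extract that held back growth could therefore mimic a specific inhibitor. However, final densities of 2.0 and 1.9 indicate that both populations reached similar crowding. A brief delay could go unseen, but a 5% biomass deficit is a poor explanation for halved output.

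By harvest, the secreted rhamnolipid has accumulated in the medium. Once the cells are removed, this stable product preserves the night's record through extraction and drying, so the cells' response to handling has little opportunity to affect it.

The inhibition to report is (0.80 − 0.40)/0.80 × 100, or 50% at 1000 µg/mL, measured as rhamnose equivalents and assuming the blank-corrected standard curve passes through zero. Normalising to OD600 gives 0.40 versus 0.21, or about 47% inhibition per unit biomass, which can be stated alongside it.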